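## JNJ303 prolongation does not identify IKs in zebrafish

In isolated adult zebrafish ventricles, 10 µM JNJ303, a human IKs blocker, prolongs action potential duration (APD). Yet that concentration barely blocks expressed zebrafish IKs channels (Kv7.1/KCNE1), which are at least a thousand times less sensitive than human ones. Reading the prolongation as IKs block therefore risks crediting the wrong current.

JNJ303 delays early repolarization, whereas chromanol 293B, which does block the zebrafish channels, lengthens late repolarization (phase 3). JNJ303 probably acts on another, unidentified target. A less likely possibility is that native channels with little KCNE1 are more sensitive to it.

## Use chromanol with IKr suppressed

1. Measure APD at 25% and 80% repolarization (APD25 and APD80). Their difference estimates phase 3.

2. Apply 10 µM E4031 for 30 minutes to block IKr, then record a new baseline.

3. Maintain E4031 and add 100 µM chromanol. Record at 10, 20 and 30 minutes, alongside E4031-only and chromanol-only hearts. Test other blockers likewise.

4. Compare percentage APD80 prolongation with and without E4031 at matching times. Chromanol's small, sometimes undetectable effect roughly doubles, while JNJ303's persists without growing. This contrast is not statistically established, so treat growth as support for IKs rather than proof.

For direct evidence, a workable addition is to voltage clamp oocytes injected with 50 ng of zebrafish cRNA. Use KCNQ1 (Kv7.1) both alone and 3:1 by weight with KCNE1. Test 0.01 to 100 µM blocker, looking for block at the concentration used in hearts.

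## Check when the delay arises

If you skip E4031, compare changes in APD25 and phase 3 with time-matched vehicle and 100 µM chromanol. If mainly phase 3 lengthens, IKs is a candidate, but so is IKr, so follow up with E4031 and voltage clamp. If mainly APD25 lengthens, leave the current unassigned. If changes match vehicle, retest with E4031 before concluding anything. This locates the delay but cannot distinguish another target from block of KCNE1-poor channels.

## Where these patterns hold

These patterns apply to the two blockers at these concentrations, in adult male hearts paced at 1 Hz and 28 °C. They are not established elsewhere. Negative results do not exclude IKs: the Kv7.1 activator ML-277 shortens phase 3 only after E4031, and its APD80 effect barely grows.

JNJ303 remains appropriate for blocking expressed human Kv7.1/KCNE1. APD80 with time-matched controls suffices for measuring overall prolongation.

Credit IKs when the E4031 response, late delay and zebrafish channel block agree. Otherwise, report the prolongation without naming a current.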